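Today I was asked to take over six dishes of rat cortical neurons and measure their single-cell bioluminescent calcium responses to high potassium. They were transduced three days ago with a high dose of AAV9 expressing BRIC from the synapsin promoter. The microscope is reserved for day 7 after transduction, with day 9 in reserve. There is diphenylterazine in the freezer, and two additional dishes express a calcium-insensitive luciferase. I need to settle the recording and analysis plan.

I'll keep the day 7 booking and let expression build. A week's wait causes trouble with strongly expressed Orange CaMBI 110, which forms puncta and leaves cells fluorescent but barely luminescent and unresponsive. With that sensor I would aim for day 4. The suspected, unproven cause is cross-linking through its two copies of a dimeric fluorescent protein. These dishes express BRIC, which has a single monomeric one, so that deadline doesn't apply.

The rest is an ordinary recording.

1. On day 7, I'll check cell health and expression as I would for any culture. I'll add diphenylterazine to one dish and confirm that single cells are measurable and brighten with potassium. If they are healthy but faint, day 9 is a reasonable fallback.
2. I'll darken the enclosure and use a high-aperture 40× objective with no emission filter. I'll start with 2×2 binning and 2-second exposures, adjust on that first dish, and then hold the settings fixed.
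3. Each dish will get fresh substrate at the same concentration just before imaging. I'll collect enough unstimulated frames to define the baseline, then raise potassium to about 30 mM final, keeping the recording short.
4. I'll outline healthy, well-separated somata without reference to their responses. Subtracting a cell-free background from each will give me L(t).
5. The resting signal will fall as substrate is used, so I'll fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the initial signal, k is the decay constant and P is the plateau. The response is then L(t)/B(t) − 1.
6. I'll put the calcium-insensitive dishes through the same addition. Their light should barely move, which would show that adding solution doesn't explain the rise.
7. I'll summarize responses by dish and state how many cells and dishes contributed.

Nothing here calls for an earlier session or less virus, so I'll confirm the reservation as it stands.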